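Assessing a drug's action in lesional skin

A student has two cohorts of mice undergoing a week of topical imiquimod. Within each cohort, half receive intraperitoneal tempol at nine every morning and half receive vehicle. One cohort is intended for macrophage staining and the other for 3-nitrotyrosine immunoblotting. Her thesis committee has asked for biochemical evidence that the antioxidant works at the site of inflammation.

The bands on such a blot represent nitrated proteins that have formed and not yet been removed. After tempol, they fade within 30 minutes but regain their diseased intensity by the next morning, even when macrophage influx is reduced. Rapid turnover with renewed nitration may explain this, although that is untested.

A conventional next-day harvest would thus conceal the drug's action. The student should stagger the blot cohort's final injections, euthanize each tempol and vehicle mouse half an hour later, and immediately freeze its skin. Her conclusion will apply to that interval only.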